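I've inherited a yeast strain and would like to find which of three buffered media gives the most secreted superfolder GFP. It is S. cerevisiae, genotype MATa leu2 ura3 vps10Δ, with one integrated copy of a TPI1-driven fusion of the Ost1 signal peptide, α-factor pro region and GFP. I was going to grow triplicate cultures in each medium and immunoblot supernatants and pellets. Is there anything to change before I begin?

You can begin with the strain you have. I would suggest a direct Ost1 fusion if these cells had working Vps10, because that receptor sends GFP from the Golgi to the vacuole and takes a larger toll on the hybrid. The pro region would offer little in return. It mostly rescues posttranslational entry into the endoplasmic reticulum, which cotranslational Ost1 does not require, and its faster export adds no yield.

Your genotype includes vps10Δ, so that route is already closed. As in Pichia, where vacuolar GFP is negligible, the hybrid is a sensible choice.

Inoculate your triplicates at equal density and harvest at a comparable growth stage. Load matched culture equivalents of supernatant and pellet, keep the signals within the blot's linear range, and compare secreted GFP per volume and per cell mass.

Leader performance is not uniform across labs, so use those blots to confirm good secretion and a mature-sized product. Only a new cargo, even another fluorescent protein, would call for comparing Ost1 alone, the hybrid and the full α-factor leader for output and cleavage.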